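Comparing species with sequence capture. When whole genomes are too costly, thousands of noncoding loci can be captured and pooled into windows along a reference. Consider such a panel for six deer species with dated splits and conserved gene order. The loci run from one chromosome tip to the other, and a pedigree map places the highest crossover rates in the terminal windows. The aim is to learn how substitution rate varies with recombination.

The highest crossover rates sit at the tips, so slightly faster substitution there can conceal an opposite interior relationship. If divergence curves upward at the ends, calculate each pair's divergence–recombination covariance for all windows and for the middle half, and plot both against split time. Trimming can reverse the trend outright. An interior covariance that grows more negative indicates slower substitution where recombination is higher, which is consistent with purifying selection but does not prove it. Report both results. The reversal is not found consistently, so check each chromosome with several cutoffs.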